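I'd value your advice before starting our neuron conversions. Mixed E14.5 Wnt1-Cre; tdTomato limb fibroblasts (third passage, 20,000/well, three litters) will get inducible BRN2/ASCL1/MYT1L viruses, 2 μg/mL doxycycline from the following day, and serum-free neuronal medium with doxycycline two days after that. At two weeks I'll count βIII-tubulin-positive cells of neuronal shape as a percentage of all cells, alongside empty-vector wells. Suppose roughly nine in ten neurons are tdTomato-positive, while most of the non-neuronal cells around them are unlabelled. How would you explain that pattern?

Your label begins in the embryo, where Wnt1-Cre permanently marks neural crest descendants. Limb fibroblasts proper come from mesoderm and should be unlabelled, but dissociated limb also carries Schwann cell precursors and melanocyte-lineage cells, which can persist through three passages. If, for illustration, a fifth of your starting cells were red, supplying nine tenths of the neurons would mean about a 36-fold higher yield per cell.

Could the factors simply kill unlabelled cells, which would then be lost at medium changes? General killing strong enough to create that enrichment would leave the non-neuronal survivors mostly red too, whereas yours are mostly unlabelled. Death or detachment would have to remove nearly all unlabelled converting cells while sparing red ones. That is a much narrower possibility, and the surviving neurons would still come from the crest. Cell loss can inflate your percentage, though, so keep absolute counts.

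The label could also be acquired along the way, because Cre remains available whenever its Wnt1 regulatory sequences become active. To explain the pattern, the factors would have to activate it in most converting mesodermal cells. Wnt1 is mainly a regional, early neural progenitor gene, rather than a general neuronal one, and this conversion largely bypasses that stage. I consider this less likely, although endpoint colour cannot exclude it. Inducing some sorted tdTomato-negative cells and watching for new red ones would test it directly.

My reading would be that most neurons arise from a neural crest-derived minority already present in your fibroblast preparation, while the ordinary fibroblasts contribute little. Provided the empty-vector wells are essentially free of neurons, the factors are driving their formation. Go ahead, recording the red fraction before induction. If you also want to claim greater intrinsic competence, compare sorted red and unlabelled cells at similar factor expression.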